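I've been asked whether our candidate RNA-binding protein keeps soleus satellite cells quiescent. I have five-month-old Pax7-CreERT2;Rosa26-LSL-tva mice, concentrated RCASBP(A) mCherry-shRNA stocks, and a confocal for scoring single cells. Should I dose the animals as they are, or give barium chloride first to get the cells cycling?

The second option changes the subject to suit the tool. That backfires whenever the original state is what's being studied, and may be needless if the tool's bias is only partial.

RCAS prefers dividing cells, but injury starts activation signaling in nearly half of satellite cells within half an hour. Both arms would be activated, and I could miss a real regulator.

So I'll leave the muscle alone, since repeated tail-vein RCAS can transduce enough cells there to score a knockdown. I'll inject on three consecutive days, starting three days after tamoxifen, and harvest three weeks after the last dose. Scrambled-labeled single cells should be over 95% Pax7+ and under 5% MyoD+, so extra MyoD and fiber labeling would stand out. Labs differ on whether this works, so first I'll pilot the labeled fraction of Pax7+ cells, with TVA-negative controls and EdU during dosing.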